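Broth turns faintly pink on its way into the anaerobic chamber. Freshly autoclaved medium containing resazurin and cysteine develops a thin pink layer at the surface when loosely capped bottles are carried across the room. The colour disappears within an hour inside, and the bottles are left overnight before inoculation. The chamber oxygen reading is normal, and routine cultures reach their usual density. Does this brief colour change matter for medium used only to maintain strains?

No, it doesn't matter for strain maintenance, and you can keep using the medium as you are.

A little oxygen dissolves at the surface while you carry the bottles, converting the colourless, reduced form of the indicator to pink resorufin. Inside the chamber, the cysteine reduces it again. The indicator is sensitive, so a thin, faint layer that clears within an hour represents a small exposure with reducing capacity to spare. Colourless medium alone doesn't prove that conditions suit the most demanding anaerobes, but your overnight equilibration and normal growth are good evidence that they suit your strains.

If you'd like to see less pink, tighten the caps once the bottles have cooled enough to do so safely, and carry them without swirling. Loosen them again before a vacuum airlock cycle, and make sure the medium is cool enough not to boil over under vacuum. Leaving the caps loose overnight inside lets the headspace exchange.

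I'd only look into it if the pattern changed:

- If one batch stays pink overnight, suspect old or insufficient cysteine and remake it with a fresh solution, typically at 0.5 g/L final concentration.
- If previously colourless bottles turn pink inside the chamber, check the catalyst, hydrogen level and gloves.
- If a fastidious strain starts lagging or failing to transfer, compare it in medium prepared under oxygen-free gas in stoppered tubes.

Otherwise, a glance to confirm that each bottle is colourless before inoculating is all the checking you need.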